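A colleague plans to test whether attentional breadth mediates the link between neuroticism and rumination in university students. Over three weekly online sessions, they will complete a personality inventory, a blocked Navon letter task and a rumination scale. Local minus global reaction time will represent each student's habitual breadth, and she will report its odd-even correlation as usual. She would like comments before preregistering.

The word "habitual" commits her to a mediator that lasts across weeks, which an odd-even correlation cannot establish. In young adults, Navon reaction-time bias looks fairly consistent within a sitting but retests at only about 0.4 after a week. Such a weak trait measure can shrink the estimated indirect path and leave the association looking direct.

Single-match Kimchi-Palmer reaction-time bias retests near 0.7, even though its uncorrected split-half appears lower. Her routine check could therefore favour the less repeatable score.

I would randomly mix 32 single-match trials, where only one option matches a reference figure, with 32 free-choice trials, where one matches locally and the other globally. Present the reference for 250 ms, a blank for 250 ms, and the options until response. On correct single-match trials, subtract the global median reaction time from the local median.

Matching bias has little or no positive correlation with Navon bias, so the hypothesis needs rewording. My recommendation is to preregister matching bias as the mediator, under that name, and justify it by its retest reliability.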